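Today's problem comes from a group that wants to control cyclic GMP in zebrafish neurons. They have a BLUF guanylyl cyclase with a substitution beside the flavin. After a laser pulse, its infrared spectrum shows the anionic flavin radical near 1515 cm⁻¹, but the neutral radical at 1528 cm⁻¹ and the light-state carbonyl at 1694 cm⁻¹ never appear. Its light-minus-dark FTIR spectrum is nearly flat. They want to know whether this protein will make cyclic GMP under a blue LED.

Most of us would say that the photocycle stalls, the FTIR confirms it, and the enzyme is dead. The flaw lies in the word "confirms". Each instrument has its own way of overlooking a working enzyme.

The laser experiment tells you the yield per excitation. An LED gives each molecule chance after chance, and a molecule that switches may stay on for seconds. For two states, the lit fraction is f = ΦσI/(ΦσI + 1/τ), with quantum yield Φ, absorption cross-section σ, photon flux I and lit lifetime τ. A long lifetime can compensate for a yield too small to see. FTIR, meanwhile, reports f(light) − f(dark), so anything already switched on in darkness is subtracted away. You could get both spectra from an enzyme about as efficient as its parent.

So what should you do? First, record visible absorption in darkness and with the LED left on. A flavin red shift of even a few nanometers is encouraging, although it is only a clue.

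Second, and this matters most, measure turnover under continuous light, however bad the spectra look. Couple pyrophosphate release to NADH oxidation and follow it at 340 nm.

Third, compare absolute dark rates for variant and parent. A raised rate suggests a pre-activated population, which would reduce both the FTIR signal and the fold activation.

Fourth, vary GTP and fit v = kcat[E][S]/(KM + [S]). Report kcat, KM and their ratio, since a lower KM can disguise slower turnover.

Finally, illuminate separate reactions, quench them, and only then add the coupling reagents, to check that the detection system hasn't distorted your rates.

The evidence for this warning is narrow, and the two explanations remain proposals. I can't tell you how often such spectra mislead, but the assay will tell you about this protein.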